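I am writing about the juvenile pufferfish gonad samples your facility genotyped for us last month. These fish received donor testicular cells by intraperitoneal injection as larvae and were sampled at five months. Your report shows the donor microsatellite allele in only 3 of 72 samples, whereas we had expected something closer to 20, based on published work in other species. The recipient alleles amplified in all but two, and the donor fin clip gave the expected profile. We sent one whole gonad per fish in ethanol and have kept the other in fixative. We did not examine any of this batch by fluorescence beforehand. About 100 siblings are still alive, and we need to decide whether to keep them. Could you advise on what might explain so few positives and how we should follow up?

The likeliest explanation is that our assay missed donor cells, so please keep the siblings. At five months, donor germ cells may contribute well under 1% of the DNA in a whole gonad, whereas standard microsatellite PCR usually needs a few percent to reveal a minority allele. Your controls show that the DNA and marker work, but do not test sensitivity, so treat 3 of 72 as a minimum.

Colonisation could also be low, most often because larvae were injected too late or the suspension held few live spermatogonia. Alternatively, cells may have colonised and then been lost, particularly in competition with a fertile recipient's own germ cells. Published rates often come from fluorescence scoring within weeks of injection, so they may overstate what to expect at five months.

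I would follow up in this order:

- Test donor fin DNA diluted into uninjected recipient DNA at 10%, 1%, 0.1% and 0.01%. This quickly establishes what the original assay could detect.
- Retest the remaining extracts in triplicate by donor-specific PCR or qPCR, validated on that series, with uninjected controls. Use a species-specific marker if the species differ, or otherwise an allele absent from the recipients' parents. Many more positives would confirm a detection problem.
- Section the fixed gonads from the three positives and about ten negatives. Vasa staining shows germ cells, but indicates donor origin only with a species-specific probe or germ cell-free recipients. Any membrane dye may have faded, so its absence proves little.

If the fixative is formalin or Bouin's, move those gonads into 70% ethanol now to limit further damage.

Even if retesting adds few positives, I would tag the siblings, genotype milt at maturity and progeny test the best candidates, since the present rate would still give about four carriers. For the next batch, check about 20 fish for labelled cells three to four weeks after injection to separate poor colonisation from later loss.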